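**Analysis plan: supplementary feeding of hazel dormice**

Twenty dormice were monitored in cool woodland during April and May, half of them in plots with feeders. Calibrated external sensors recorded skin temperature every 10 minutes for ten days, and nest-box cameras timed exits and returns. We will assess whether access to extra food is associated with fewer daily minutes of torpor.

**Threshold.** Each animal's threshold will be the 80th percentile of its pooled valid readings, less 3°C. Modal and pre-exit references are unsuitable because dormice can remain cold for days and their skin may read cool on exit. Torpor would be undercounted most in the heaviest users, potentially masking a feeding effect.

**Verification.** Before testing, we will overlay percentile and threshold on all records and compare thresholds between treatments. A usable percentile must fall within warm periods, so these must occupy over roughly one fifth of the record. Thresholds under about 30°C, or prolonged cold classified as normal, will be flagged. Flagged animals will contribute lower-bound durations.

**Outcome.** Bouts will require two successive subthreshold readings. Minutes will be totaled from final return to next exit, or midnight to midnight without an exit. Days missing over 60 minutes will be excluded.

**Sensitivity.** The rule comes from bats and is not physiologically validated. We will therefore repeat analyses using the 90th percentile, 2°C and 4°C margins, and unflagged animals only, and will also compare daily minima.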